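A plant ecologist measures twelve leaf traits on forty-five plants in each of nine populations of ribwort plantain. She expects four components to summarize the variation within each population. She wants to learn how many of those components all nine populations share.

Separately fitted PCAs each absorb their own sample's noise.

1. Would a congruence of .89 exclude sharing?

No. Exactly shared components often miss .95, even when rotated to agree maximally.

2. What should she fit?

She should standardize within populations and model them together, constraining zero, one, two, three and finally four components to have equal loadings throughout.

3. How does she decide?

She compares explained variance across those fits and keeps the most common components she can before it falls sharply. A constraint that costs little supports sharing.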